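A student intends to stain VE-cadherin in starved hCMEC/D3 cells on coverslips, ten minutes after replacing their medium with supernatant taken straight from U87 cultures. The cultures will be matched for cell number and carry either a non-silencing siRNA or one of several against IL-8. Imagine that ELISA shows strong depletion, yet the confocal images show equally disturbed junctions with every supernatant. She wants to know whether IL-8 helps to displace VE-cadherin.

**1. Could she conclude that IL-8 plays no part?**

No. Full-strength supernatant may hide a successful knockdown, perhaps because the leftover IL-8 still saturates the response or because Gro-α and VEGF partly stand in for it. With the medium at 1:20, silencing IL-8 prevents VE-cadherin redistribution in these cells.

**2. Which coverslips should she prepare next?**

She needs control and knockdown supernatants side by side, each both neat and mixed with nineteen volumes of serum-free medium, plus serum-free medium alone. She should keep fixing at ten minutes, since the junctions largely recover by thirty. Each knockdown is scored against the control of equal strength, and the results at both strengths go into her report.

**3. If the junctions are spared only at 1:20, how can she link that to IL-8?**

Silencing might have weakened the medium generally, so she should top up the diluted knockdown medium with recombinant IL-8 to the concentration in diluted control medium. If redistribution returns to the control level, she should credit the difference to IL-8 at that dose. If it does not, she should examine whether overall secretion has dropped.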